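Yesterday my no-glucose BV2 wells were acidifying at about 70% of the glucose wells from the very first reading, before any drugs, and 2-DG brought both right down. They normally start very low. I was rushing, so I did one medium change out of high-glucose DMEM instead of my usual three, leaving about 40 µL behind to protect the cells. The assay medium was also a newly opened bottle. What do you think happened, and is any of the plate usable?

Almost certainly glucose carryover. Leaving 40 µL of 25 mM DMEM in a final 180 µL gives about 5.6 mM glucose (2 mM in 500 µL), plenty for BV2 cells. The 2-DG response fits, and the new bottle is an unlikely culprit provided its label says glucose-free.

The glucose wells are usable if you note the higher concentration, as are comparisons between identically handled wells. Discard the no-glucose comparison and any calculation needing a glucose-free baseline, including the response to injected glucose.

Next time, keep the protective 40 µL but do three or four changes, which at 180 µL leaves about 0.3 or 0.06 mM. If the baseline is still high, run a glucose assay on the new bottle and the final wash.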